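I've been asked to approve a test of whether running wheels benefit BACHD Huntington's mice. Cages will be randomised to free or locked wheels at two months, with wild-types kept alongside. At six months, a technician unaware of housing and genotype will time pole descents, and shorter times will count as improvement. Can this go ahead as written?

Observer bias is the usual objection, but the technician is blinded. What bothers me is that the endpoint responds to more than ability, so whichever group has more of some other helpful trait will look abler. Dopamine transporter scans have this problem: after scaling to a template, a fixed sample of bright voxels covers only the hottest core in small-headed people, and can hide disease.

My equivalent of head size might be sliding or poor braking, though neither is proven. If exercise restored control, descent could lengthen, and we'd report harm.

BACHD mice can outpace wild-types at this age while doing worse on the rotarod. Not every laboratory finds this, so I'll pilot our pole. I'll make rotarod performance the primary endpoint, count slides and falls on video, and define rescue as movement toward wild-type values, even if that means slowing down.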